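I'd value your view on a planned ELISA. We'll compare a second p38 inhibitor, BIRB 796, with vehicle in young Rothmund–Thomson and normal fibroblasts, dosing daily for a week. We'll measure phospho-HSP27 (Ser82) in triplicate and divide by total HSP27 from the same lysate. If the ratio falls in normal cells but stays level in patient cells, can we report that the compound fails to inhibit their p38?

Differences in HSP27 abundance would be most people's first objection, and your ratio allows for them. My hesitation is that you would be declaring failure from an event the target doesn't carry out itself. Such an event may have alternative causes in one cell strain that scarcely matter in another, and so continue after a successful block.

With SB203580, Rothmund–Thomson fibroblasts can maintain phospho-HSP27 although p38 is inhibited and normal cells show a drop. The evidence is slight and the mechanism unresolved. I can only suspect the same with your compound, but if so, you would be rejecting an inhibitor that works.

Reserve some lysate from each vehicle and drug pair for a total MK2 western, because p38 acts on MK2 directly. Separate 45–50 kDa cleanly and make sure that vehicle yields a doublet. Question the compound or its dosing if the upper, activated band persists. If treatment leaves just the lower band, report p38 as inhibited, however level the ELISA ratio stays.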